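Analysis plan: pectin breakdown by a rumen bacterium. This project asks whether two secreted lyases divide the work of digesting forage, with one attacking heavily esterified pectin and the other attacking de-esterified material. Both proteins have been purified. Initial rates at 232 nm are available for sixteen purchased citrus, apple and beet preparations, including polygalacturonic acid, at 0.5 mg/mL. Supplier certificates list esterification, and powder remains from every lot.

Rates will not be interpreted against certificate values alone, because chain length also varies among products and can be the stronger predictor.

We will measure number-average molecular weight (Mn) by pullulan-calibrated size-exclusion chromatography, together with galacturonic acid content and degrees of methylation (DM) and acetylation. Each predictor will be centered and divided by its standard deviation. For each enzyme, rate will be regressed on all four plus squared standardized DM, which permits an intermediate optimum. We will inspect the DM–Mn correlation and omit each preparation in turn. If the two cannot be separated, only size-matched preparations will be compared. Any size effect will be reported as an association specific to that enzyme.

Because methylation often alters Km much more than Vmax, apparent specialization may disappear or reverse at another concentration. Three preparations of similarly high Mn, near 0, 55 and 80% DM, will therefore be assayed over 0.01–2 mg/mL and fitted to v = Vmax·S/(Km + S).

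Division of labor will be considered supported only if contrasting preferences survive size adjustment and agree with Km and Vmax/Km.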